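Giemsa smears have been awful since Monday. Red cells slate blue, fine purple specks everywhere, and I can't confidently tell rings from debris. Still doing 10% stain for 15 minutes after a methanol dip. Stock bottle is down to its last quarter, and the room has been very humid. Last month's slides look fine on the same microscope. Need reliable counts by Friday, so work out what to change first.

Change the buffered water first, and open fresh Giemsa if you can. Slate blue red cells usually mean the diluent or rinse is too alkaline, while purple specks suggest precipitate from the bottom of an ageing bottle.

- Make fresh phosphate buffer, check that it is pH 7.2, and use it for both dilution and rinsing.
- If you must use the old stock, draw from the top without shaking and filter it. Make the 10% stain within 15 minutes of use.
- Replace the methanol, since an open jar absorbs water in humid weather. Dry smears fully before and after a 30 second fix.
- Flood the stain off with buffer, because tipping it off first leaves the surface scum on the smear.

To find the culprit today, stain four smears from the same infected blood with each combination of old and new buffer and stock, using fresh methanol and your usual 15 minutes. I'd expect colour to follow the buffer and specks to follow the stock. If all remain blue, try pH 6.8 or 10 minutes. If all are speckled, try fresh slides and a clean jar, then borrow another lab's working reagents.

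Meanwhile, keep spare fixed, unstained smears from every time point in a box with desiccant, so you can stain them properly before Friday.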